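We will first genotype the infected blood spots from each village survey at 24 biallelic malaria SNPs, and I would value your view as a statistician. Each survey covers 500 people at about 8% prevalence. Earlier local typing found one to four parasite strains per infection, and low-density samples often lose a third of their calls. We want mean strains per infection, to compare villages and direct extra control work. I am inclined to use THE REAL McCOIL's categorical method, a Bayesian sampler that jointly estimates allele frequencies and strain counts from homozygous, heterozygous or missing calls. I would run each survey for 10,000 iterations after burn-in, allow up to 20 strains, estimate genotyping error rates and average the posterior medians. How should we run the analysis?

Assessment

At 8% prevalence, each survey gives us about 40 infections. If strain counts have a standard deviation near one, a village mean has a standard error of 0.16, and differences between villages carry a 95% margin of about 0.45 strains before genotyping uncertainty. That limits fine rankings. Chain length worries me less, since 10,000 iterations is reasonable for a problem this small.

Villages may also differ in parasite density, and hence in missing calls. The model accommodates missingness, but the software's default filter requires 20 called loci per sample. Losing a third leaves 16, so we could discard many low-density infections and compare differently selected groups. Those samples may also lose minority alleles, which a shared error rate only partly corrects.

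Then there is how little 16 calls say about higher counts. At an allele frequency of one half, the chance of a heterozygous call is 50% with two strains, 75% with three and 88% with four. A four-strain infection is then heterozygous at all 16 loci about 12% of the time. Such a result fits almost any higher count, so a flat prior up to 20 puts its median around 13. One such sample adds over 0.2 to the village mean. Less balanced SNPs make this rarer, but separate fits add another weakness: with only 40 infections, rarer alleles and more strains can partly substitute for each other, shifting a whole survey's estimates.

I would keep the categorical method but fit the surveys together, sharing allele frequencies and error rates, which is reasonable for villages within one parasite population. As precautions, we should lower the sample filter to about 12 calls and cap strains near six, comfortably above the local range. We can then calculate village means within each posterior draw and add sampling uncertainty. I am fairly confident this reduces the risk of spurious hotspots, and extra control work should follow only differences that clearly exceed those intervals.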